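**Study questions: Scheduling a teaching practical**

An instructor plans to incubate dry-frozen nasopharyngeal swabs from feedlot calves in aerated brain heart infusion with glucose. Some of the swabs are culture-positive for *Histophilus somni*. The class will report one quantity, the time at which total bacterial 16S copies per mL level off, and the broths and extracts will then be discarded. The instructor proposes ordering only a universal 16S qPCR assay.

**1. When would relying on total 16S give a poor decision with these swabs?**

It would do so if the plateau were used to choose a harvest for deep sequencing of *H. somni*. Under these conditions, at least some positive swabs go on gaining *H. somni* DNA until roughly 14 h, although the total flattens at 10 h. Stopping at the plateau typically leaves a third or less of the coverage available later. Someone who wanted that genome would aim for 14 h and verify the hour with species-specific qPCR on known positives.

**2. Does that concern apply to the practical?**

It does not. The class is reporting the total plateau itself, and no material goes on to sequencing or species detection. The universal assay already counts whatever *H. somni* contributes to that total. A later peak in one species does not alter when the overall curve levels off, so a second assay would add cost without changing the answer. The presence of culture-positive swabs makes no difference to this reasoning.

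**3. How should the class obtain its result?**

Thaw each swab briefly and immerse its head in 14 mL brain heart infusion containing 1% glucose. Cover with an air-permeable seal and incubate at 35°C with vigorous stirring. Withdraw 1 mL at the start and every two hours through 16 h, so that there are points on both sides of the expected bend.

Pellet and extract all aliquots identically, using the same elution volume. Run 16S qPCR with a standard curve, an extraction blank and a no-template control. Convert the results to copies per mL of broth, allowing for any dilution, and plot their logarithm against time for each swab. Report the earliest time after which further changes are no larger than the variation between replicates.

The instructor should order the universal assay alone and run the practical as proposed.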